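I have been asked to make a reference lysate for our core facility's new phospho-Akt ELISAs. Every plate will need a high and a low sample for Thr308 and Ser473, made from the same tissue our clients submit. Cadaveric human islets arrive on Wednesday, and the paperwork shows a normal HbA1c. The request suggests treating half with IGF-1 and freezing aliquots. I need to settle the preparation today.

My worry is that the high and low samples could read alike. A normal HbA1c says little about islets after isolation and transport, when sustained mTOR/S6K1 feedback on IRS proteins often disconnects the receptor from Akt. Extra IGF-1 cannot be trusted to overcome that, so I will damp mTOR with MSDC-0160 as I stimulate.

This does not hold in every laboratory, so I will pilot it before committing the batch. After overnight recovery, each well gets 150 islets in 1 mL of CMRL-1066 containing 10% serum and about 5 mM glucose. I will cross 0, 10, 20 and 50 µM sensitizer with 0 or 100 ng/mL IGF-1 for 90 minutes at 37°C. A starved, briefly pulsed well will tell me whether ligand could suffice.

Cold-washed islets will be sonicated in kit-compatible buffer with protease and phosphatase inhibitors. I want both Akt sites up and phospho-S6 down, each relative to its total protein. The lowest-dose combination that clearly beats vehicle and IGF-1 alone becomes my high reference.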